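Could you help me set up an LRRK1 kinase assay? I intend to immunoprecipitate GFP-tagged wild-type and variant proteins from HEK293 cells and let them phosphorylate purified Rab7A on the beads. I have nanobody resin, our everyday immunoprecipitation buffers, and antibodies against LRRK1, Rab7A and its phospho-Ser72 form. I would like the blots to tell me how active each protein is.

Make a dedicated lysis buffer containing 0.3% (w/v) CHAPS and phosphatase inhibitors, and use no Triton X-100 at any stage. Everyday buffers often contain 1% Triton, which pulls down a similar quantity of GFP-LRRK1 but leaves it less active. You would underestimate activity with nothing on the LRRK1 blot to alert you.

For each sample, rotate 1 mg of lysate with 10 µL of packed resin for two hours. Give it two 500 mM NaCl washes and one 150 mM NaCl wash, all in 25 mM HEPES pH 7.5 plus 10 µM GTPγS, and then a rinse in kinase buffer. Run the reaction for 30 minutes at 30 °C using 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate.

Include kinase-inactive LRRK1 for background and recombinant LRRK1 for reference. Wild-type cells given 160 nM PMA for 30 minutes before lysis provide a positive control with severalfold higher activity.

Stay within the linear range of both reaction and blots, and rank your variants by (phospho-Rab7A / total Rab7A) / LRRK1 signal.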